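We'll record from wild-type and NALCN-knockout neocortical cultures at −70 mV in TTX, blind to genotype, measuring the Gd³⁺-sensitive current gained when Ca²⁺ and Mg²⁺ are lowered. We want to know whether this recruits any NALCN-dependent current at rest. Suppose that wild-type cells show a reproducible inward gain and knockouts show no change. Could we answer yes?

**Best answer**

Whenever a response is defined by what a drug abolishes, ask what else the drug abolishes, since that gets folded in. To mislead you, though, the extra component must be able to push the result across the line that decides your question.

In these neurons, low divalents probably also activate a voltage-dependent outward current that Gd³⁺ blocks, concealing part of NALCN near rest. People who need an amplitude therefore scale from −100 mV, and even that gives only a rough figure with no upper bound.

You are asking only whether the current exists. An outward contaminant could shrink an inward gain, but couldn't create one, and your knockout would tie that gain to NALCN. Record at −70 mV as planned, and with that outcome, answer yes.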